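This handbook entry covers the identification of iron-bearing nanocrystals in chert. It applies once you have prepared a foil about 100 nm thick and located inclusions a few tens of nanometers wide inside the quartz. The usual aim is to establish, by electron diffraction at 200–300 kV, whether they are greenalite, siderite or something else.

1. Complete quartz calibration, texture imaging and any defocused-probe valence measurements first, because what follows is irreversible.
2. Begin with an unimportant grain, because safe doses are unmeasured. Save its pattern as a baseline.
3. **Irradiate the full selected area until a halo near 4 Å replaces the quartz spots.** Quartz amorphizes sooner than these minerals, taking with it the double-diffraction spots that low-dose work preserves and subtraction misses. Increase gradually from imaging intensity, avoiding full focus, which can harm greenalite.
4. Compare with the baseline before tilting. True mineral spots stay in place, whereas new ones at 2.97 and 2.53 Å suggest breakdown to magnetite. If the grain faded too, use low-dose nanobeam diffraction on foil-spanning grains.
5. Orient and record several grains, repeating the exposure whenever tilting brings crystalline quartz into view.
6. Assign greenalite from edge-on plates showing the roughly 23 Å superlattice plus 7.2 Å planes, since the latter alone are not diagnostic. Assign siderite from 3.59, 2.79, 2.35 and 1.73 Å.
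7. Verify composition by X-ray spectroscopy. Take silicon ratios only from foil-spanning grains, because the glassy host still contributes silicon.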